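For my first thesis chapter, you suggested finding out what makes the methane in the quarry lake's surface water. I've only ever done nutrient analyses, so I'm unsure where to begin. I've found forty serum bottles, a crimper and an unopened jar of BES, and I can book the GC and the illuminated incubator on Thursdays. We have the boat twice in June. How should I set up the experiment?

Use the first trip to establish whether the water makes methane, and the second to test how.

1. Beforehand, practise headspace measurements on air-equilibrated water and check fresh BES stock for methane.
2. Sample close to a Thursday, including a depth profile and shoreline water, since methane may come from sediments.
3. Fill 28 bottles without bubbles. Preserve four immediately with zinc chloride, and keep twelve others for the field samples.
4. Split the remaining 24 between light and foil-wrapped, each with and without 5 mM BES. Incubate at lake temperature, preserving triplicates at 24 and 48 hours. Ask for incubator time beyond Thursday.

Suppression by BES suggests methanogens, while a light effect suggests phytoplankton or reduced oxidation. An unchanged or higher rate doesn't exclude methanogens, because BES can also stimulate production in oxygenated water. Freeze filters from extra untreated water at −80 °C, and get help measuring transcripts of the methanogen gene mcrA.

On trip two, test methylphosphonate with and without phosphate, especially if your nutrient analyses show phosphorus is scarce.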